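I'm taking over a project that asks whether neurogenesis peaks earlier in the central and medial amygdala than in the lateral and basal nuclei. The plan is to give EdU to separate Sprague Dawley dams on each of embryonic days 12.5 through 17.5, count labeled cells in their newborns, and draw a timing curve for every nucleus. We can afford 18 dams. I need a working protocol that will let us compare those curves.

The comparison needs enough brains on all six days, since a thin time point could blur a peak. With only three dams per day, I have to protect the yield.

That makes dose my main decision. The obvious choice would be 50 mg/kg, as with BrdU, but dams have fewer pups when EdU goes past 25 mg/kg. Toxicity is the likeliest culprit. One 25 mg/kg injection has little effect on litter size and still separates populations by day. My strain, days and collection at birth all fit. If we later want earlier injections or older pups, I'll need a pilot, because I can't assume the same tolerance or normal later survival.

I'll begin with three of the 18, on days 13.5, 15.5 and 17.5. I'll compare their live births with our untreated records and stain one pup per litter.

For that I need permeabilized 50 µm floating sections, with any in situ hybridization for amygdala markers already finished. I'll make the buffer just before use, starting with 0.1 M PBS, then 5 mM CuSO4, then 1 mM THPTA, then 30 mM sodium ascorbate and finally 25 µM Cy3 azide. I'll mix each time and make sure it is transparent once the ascorbate is added. Sections get 30 minutes at room temperature, protected from light.

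Amygdala timing is my unknown, so I'll judge the stain in the cortex. I want easily counted nuclei that lie more superficially after later injections. An unlabeled amygdala nucleus may simply have been generated on another day.

If even the regions born on the injection day are faint, I'll fix detection before thinking about more EdU. If labeling is bright but litters are small, I'll try 10 mg/kg with vehicle controls to help tell dose from handling. That may or may not bring more pups, and I have only anecdotes to say it is detectable, so I'd need countable amygdala cells before switching.

If those first litters are normal and stain well, the remaining 15 dams each get 25 mg/kg once.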